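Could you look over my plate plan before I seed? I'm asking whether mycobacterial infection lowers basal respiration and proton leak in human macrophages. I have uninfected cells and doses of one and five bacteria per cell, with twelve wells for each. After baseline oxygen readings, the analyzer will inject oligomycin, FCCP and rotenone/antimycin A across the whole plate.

Keep the twelve wells, but replace FCCP with vehicle in six of each group, leaving the timing unchanged.

With your present layout, the high dose could yield negative basal respiration and leak. Heavily infected macrophages can consume more oxygen after FCCP and the final inhibitors than they did at baseline, so that reading is an unsafe background to subtract. Even a smaller rise makes infection look more suppressive than it is.

After normalizing, take each vehicle well's lowest rate following rotenone/antimycin A, and average these separately for each of your three groups. Subtract the group's average from the last baseline reading to get basal respiration, and from the lowest oligomycin reading to get leak. Leak should be positive and smaller than basal respiration.

Then overlay the traces from the two halves of each group, which should match until FCCP goes in. This behavior has not been widely tested, so compare their endpoints too. Wherever those coincide, as is likelier in the controls and at the low dose, ordinary subtraction will do.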